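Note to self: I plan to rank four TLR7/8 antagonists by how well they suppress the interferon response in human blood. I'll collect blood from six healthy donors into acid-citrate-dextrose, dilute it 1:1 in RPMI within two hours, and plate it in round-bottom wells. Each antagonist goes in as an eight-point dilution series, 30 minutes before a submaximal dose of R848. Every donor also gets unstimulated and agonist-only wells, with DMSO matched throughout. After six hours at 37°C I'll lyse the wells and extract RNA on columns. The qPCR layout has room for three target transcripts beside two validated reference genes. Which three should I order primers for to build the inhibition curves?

Six hours of R848 in whole blood gives plasmacytoid dendritic cells and monocytes time to release interferon, and gives neighbouring leukocytes time to respond. The interferon transcripts themselves come early, from relatively few cells, and may already be falling at harvest. Downstream genes should give a larger, steadier signal for fitting curves.

The anticoagulant stays in the wells, and citrate binds calcium and magnesium, which RPMI will only partly replace. That could weaken adhesion and some cytokine output, but neither endosomal recognition of R848 nor interferon receptor signalling should depend strongly on external calcium. I still expect a usable response.

The same anticoagulant is acidic, which could reduce endosomal accumulation of weakly basic antagonists. However, the bicarbonate in the medium and the buffering of blood should limit that shift. The extra dextrose matters little beside the glucose already in RPMI. Plasma proteins will bind the compounds unequally, but that is properly part of their potency in blood.

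DMSO can dampen inflammatory signalling, but it is matched throughout. Haem and citrate can inhibit amplification, but the columns should remove them, and abundant globin RNA is little obstacle to specific primers. None of these gives me a reason to change targets.

The choice therefore rests on induction range and specificity. TNF and IL6 would mainly report the inflammatory branch, while CXCL10 mixes several inputs. IFI27 tends to rise too slowly. IFIT1, MX1 and RSAD2 should all be strongly induced by this time, with MX1 particularly dependent on secreted interferon.

I will order IFIT1, MX1 and RSAD2, and rank the antagonists on their combined inhibition, scaled to each donor's unstimulated and agonist-only wells. My one check will be that the R848 dose is submaximal for these transcripts, since they can saturate before interferon secretion does. I am confident that this panel will give usable curves, although six donors may not separate compounds of very similar potency.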